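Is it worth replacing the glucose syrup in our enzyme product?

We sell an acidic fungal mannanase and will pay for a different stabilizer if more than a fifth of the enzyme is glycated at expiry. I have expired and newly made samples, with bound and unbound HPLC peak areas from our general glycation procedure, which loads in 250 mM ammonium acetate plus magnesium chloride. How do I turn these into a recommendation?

First, rerun both samples on the boronate column in magnesium-free 100 mM ammonium acetate, pH 8.6. Your present buffer can trap unglycated acidic enzyme and trigger a needless reformulation, while the leaner one can still catch most adducts. Tune salt downward to minimize binding of new product without sacrificing repeatability. Elute with roughly 400 mM sorbitol, since incomplete recovery could give a false pass. Only then compare bound/total area with your limit. These conditions are not broadly validated, so confirm each fraction's identity by intact mass before spending money.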